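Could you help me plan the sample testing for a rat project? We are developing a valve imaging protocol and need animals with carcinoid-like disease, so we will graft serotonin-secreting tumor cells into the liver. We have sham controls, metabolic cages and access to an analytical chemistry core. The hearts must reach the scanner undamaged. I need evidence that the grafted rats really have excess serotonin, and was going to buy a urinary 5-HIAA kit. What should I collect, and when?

A quick negative from that kit could lead you to write off grafts that are working. In mice with such tumors, 5-HIAA can stay close to control levels while the right valves remodel, whereas urinary serotonin can rise severalfold. Diversion into glucuronidation might explain this, but that is untested. The mouse evidence is slim, results vary between labs, and rats may differ, so check both compounds before committing.

1. Start with a pilot of grafted and concurrent sham rats, including spare animals for deaths, lost urine and unusable scans.
2. Collect each rat's urine separately throughout the final 24 hours, and get it into the freezer promptly.
3. On the assay day, thaw it, spin it at 4°C for ten minutes at 2,000 × g, and lower the pH to 2–3.
4. Ask the core for unconjugated serotonin. They can use C18 HPLC with electrochemical detection and 50–5,000 nM calibrators, or LC-MS/MS with deuterated serotonin. Expect only traces, and give them sham urine first to work out dilution and the quantification limit.
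5. Have creatinine and 5-HIAA measured in those same collections.
6. Calculate ln[serotonin (nmol/L) ÷ creatinine (mmol/L)] for every rat. This is your leading candidate for the primary readout. Calculate the corresponding log ratio for 5-HIAA too.
7. Compare each marker between groups, graph it against tricuspid and pulmonary valve volumes, and make sure the left valves are unaffected. If serotonin separates the groups and follows the valves, adopt it even when 5-HIAA is flat.
8. Set any threshold from your own controls, and test it in the next cohort.

Do not use peripheral blood as the tiebreaker, because the lungs probably remove much of the excess before it gets there. If you need to show selective right heart exposure, compare right ventricular and peripheral blood in separate rats whose hearts you will not image.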